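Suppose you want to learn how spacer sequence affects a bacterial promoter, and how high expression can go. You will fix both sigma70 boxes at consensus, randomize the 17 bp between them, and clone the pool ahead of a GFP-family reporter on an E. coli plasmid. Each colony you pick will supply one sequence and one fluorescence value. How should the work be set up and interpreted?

Clone two controls alongside: the same pool without promoter boxes, and a library with suboptimal 15 bp spacers. Match DNA amounts and competent cells, compare colony yields, and compare motif frequencies at each position with both controls and chance. Near-optimal libraries give skewed clones, bright and dim alike, so comparing those groups misses the bias. This is known for mVenus on p15A, and the controls test your construct. Don't rely on weaker translation for protection. If only the near-optimal library is skewed, treat it as selected and report its maximum as a lower bound.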